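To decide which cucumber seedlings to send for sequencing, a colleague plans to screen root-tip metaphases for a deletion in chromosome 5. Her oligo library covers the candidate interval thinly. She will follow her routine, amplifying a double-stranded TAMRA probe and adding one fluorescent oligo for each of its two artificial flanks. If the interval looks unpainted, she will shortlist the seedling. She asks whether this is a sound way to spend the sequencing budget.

The shortlist depends on seeing the interval when it is present, and her routine gives away signal just there. With double-stranded probes on cucumber mitotic chromosomes, two secondary oligos paint less brightly than four and show less detail in sparsely covered regions. A faint but intact interval could therefore pass for a deletion.

Her probe has two strands and so presents four flank sequences. She should use both flanks and both reverse complements, each with TAMRA at both ends. The complements anneal in solution, but not enough to remove the benefit. Making single-stranded probes for her present pair would add work for a comparable paint.

She should premix the four at 10 μM and combine 1 μL with 1 μL double-stranded probe, 10 μL deionized formamide, 2 μL 2× SSC and 4 μL 50% dextran sulphate. Everything is denatured together, hybridized overnight at 37 °C and washed normally. Stretches without probe oligos stay dark regardless, so she should shortlist seedlings whose four-secondary paint is missing where the library has coverage.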